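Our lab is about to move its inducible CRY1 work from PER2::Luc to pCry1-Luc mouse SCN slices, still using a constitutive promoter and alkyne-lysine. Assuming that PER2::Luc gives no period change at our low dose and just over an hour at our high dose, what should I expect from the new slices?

Keep the low dose in your design, because it may well work now. At 1 mM, which does nothing to PER2::Luc period, pCry1-Luc slices run about an hour longer. At 10 mM, expect roughly two hours, sometimes nearer one and a half. Copying your assumed figures would underestimate both responses.

Start with a pilot of the two lines in parallel, sharing one virus batch, at vehicle and both doses. Measure CRY1 at a set time after induction to see whether unequal expression accounts for any gap. Base the full experiment on the pCry1-Luc values you obtain.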